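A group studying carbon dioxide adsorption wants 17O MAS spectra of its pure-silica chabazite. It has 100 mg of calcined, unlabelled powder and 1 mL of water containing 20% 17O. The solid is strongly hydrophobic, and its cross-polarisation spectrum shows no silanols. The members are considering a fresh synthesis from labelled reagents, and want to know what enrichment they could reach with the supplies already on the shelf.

Hydrophobicity suggests that only the surface could be labelled. However, a little water enters without filling the pores, and Si–O–Si bonds break and re-form at room temperature, even without detectable silanols.

Let a fraction f of framework oxygen be replaced. The untouched part keeps its initial isotope fraction, x0. The replaced part takes that of the water, xw, which stays nearly constant when water is in excess. Adding the two gives

x = (1 − f)x0 + f·xw, so f = (x − x0)/(xw − x0).

For chabazite stirred for a week and dried at 80 °C, expect f of roughly 0.4–0.5. With x0 near zero and xw = 0.20, x is about 8–10%. Longer stirring may add little, because uptake can level off. Shaking gives about half the exchange, with less damage.

These guides rest on few preparations, so measure the outcome. Dry the powder and compare its short-flip-angle 17O intensity per milligram with a known standard. Confirm Si–O–Si labelling by triple-quantum MAS, and check damage separately by 29Si NMR and diffraction.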